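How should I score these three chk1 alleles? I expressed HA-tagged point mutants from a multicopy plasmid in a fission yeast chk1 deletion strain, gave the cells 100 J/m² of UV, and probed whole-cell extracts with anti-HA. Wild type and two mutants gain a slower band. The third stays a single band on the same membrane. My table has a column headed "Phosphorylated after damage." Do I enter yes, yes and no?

Enter yes, yes and unresolved. Multicopy expression reduces the fraction of Chk1 that shifts, and a mutation can push it below detection. Your control shows only that wild-type levels are visible.

1. Prepare untreated and irradiated cultures of the third mutant, wild type, S345A and empty vector. Lyse them cold with phosphatase and protease inhibitors.
2. Rotate 10 mg of protein in 500 µL with enough mouse anti-HA to deplete Chk1 for one hour at 4°C. Add 50 µL of protein A beads for another hour.
3. Wash three times and boil for five minutes in 120 µL of 2× Laemmli buffer.
4. Run two 55 µL portions on 8% gels. Probe one for fission yeast Chk1 phospho-S345 and the other with rabbit anti-HA.

A reproducible induced phospho-S345 band means yes, however faint. Write "no detectable S345 phosphorylation" only if it is absent, recovery is comparable to wild type, wild type responds and both negative controls lack the band. The evidence for this approach is limited and its sensitivity gain is unmeasured, so check UV survival too. A functional mutant that scores negative should make you question the assay's sensitivity.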